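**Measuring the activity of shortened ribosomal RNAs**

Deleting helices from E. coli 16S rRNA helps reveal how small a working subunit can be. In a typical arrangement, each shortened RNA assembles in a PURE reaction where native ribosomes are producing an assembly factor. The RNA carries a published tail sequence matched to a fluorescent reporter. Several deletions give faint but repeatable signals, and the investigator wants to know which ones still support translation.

Faint fluorescence may come entirely from native ribosomes. Before scoring deletions, measure their leak without engineered RNA: divide their blank-corrected output from this reporter by that from a normal one. Laboratories find anything from none to about a tenth, so check locally.

If leak appears, one option is to replace the reporter's site with the complement of the standard strong Shine–Dalgarno sequence and complement the native anti-Shine–Dalgarno sequence in each shortened RNA. This can bring leak to background, roughly 2%, but requires retesting. Whether shortened subunits also translate ordinary messages does not matter for detection.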